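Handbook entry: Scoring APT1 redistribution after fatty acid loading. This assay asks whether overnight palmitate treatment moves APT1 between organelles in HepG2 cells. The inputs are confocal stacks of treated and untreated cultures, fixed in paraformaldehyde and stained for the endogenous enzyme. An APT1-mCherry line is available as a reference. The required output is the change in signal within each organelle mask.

The usual practice is to permeabilize with 0.1% Triton and choose masks from the fluorescent reference, but this risks scoring background in the wrong compartment. Triton staining can miss endogenous APT1, and the fusion's Golgi and plasma membrane distribution appears to come from its tag.

1. After fixing and quenching, replace Triton with 5% SDS in 10 mM Tris, 1 mM EDTA (pH 9.0) for 30 minutes. Heat the submerged coverslips at 95°C for 5 minutes. Denaturation probably uncovers the epitope, and it can reveal a largely mitochondrial signal.
2. Cool, then rinse at least three times in PBS, because residual SDS damages antibodies.
3. Block overnight in 0.5% BSA to limit background. Stain for APT1 with TOM20 and GM130, and check that both markers survive, since they define your masks.
4. Run knockdown cells with retrieval and with Triton, because success varies between laboratories. Adopt the treatment whose signal depends on APT1.
5. Only then score the palmitate effect. Avoid reporting whole-cell percentages, as retrieval could wash out cytosolic enzyme.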